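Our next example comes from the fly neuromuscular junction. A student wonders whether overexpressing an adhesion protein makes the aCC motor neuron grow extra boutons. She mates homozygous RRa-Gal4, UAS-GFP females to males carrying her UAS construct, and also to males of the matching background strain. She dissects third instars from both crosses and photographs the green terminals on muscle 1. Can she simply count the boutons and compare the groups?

First, match the neuron being scored to the larva's driver dosage. At this age, one driver-GFP copy labels essentially only aCC, and seeing RP2 on muscles 2, 9 and 10 takes two. An RP2 project would therefore need the driver from both parents.

But she is scoring aCC, and both her groups carry one copy, so her ordinary crosses are right. She should count the labeled boutons blind and compare larvae. Labs differ on this driver's pattern, so check, as she should, which terminals are green in your own preparations.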